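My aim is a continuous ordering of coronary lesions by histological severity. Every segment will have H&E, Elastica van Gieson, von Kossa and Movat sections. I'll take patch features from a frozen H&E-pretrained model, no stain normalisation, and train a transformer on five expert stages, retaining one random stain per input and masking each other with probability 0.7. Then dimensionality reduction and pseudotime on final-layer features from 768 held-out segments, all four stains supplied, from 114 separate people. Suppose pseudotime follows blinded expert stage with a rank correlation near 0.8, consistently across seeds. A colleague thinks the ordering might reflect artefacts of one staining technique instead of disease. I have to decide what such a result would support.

Let's ask what a staining artefact would have to do to produce this result. It would need to track blinded expert stage closely enough to give a correlation near 0.8 across 114 people the model has never seen. Ordinary variation in colour or section thickness would mostly add noise. Skipping normalisation leaves that variation in, but doesn't align it with disease. We would need something systematic, such as advanced lesions being stained in separate batches, and nothing described suggests that.

Now consider the masking. Each input keeps one random stain, and the other three all disappear with probability 0.7 cubed, or about 34 per cent. The model must regularly stage lesions from each stain alone, which strongly discourages dependence on one technique. The H&E-pretrained encoder may represent H&E best, but that doesn't make its signal artefactual. Likewise, calcium on von Kossa and disrupted elastic laminae on van Gieson are real pathology. All four stains appear together in only about 3 per cent of training inputs, but the held-out correlation already shows that this combination works. Repeating the ordering with each stain omitted would answer the colleague cheaply, and we would expect it to hold.

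The more relevant limit is that we trained on stage, so the final-layer features are built to separate stages. Recovering their order shows generalisation, but isn't independent discovery of a disease trajectory. A correlation of 0.8 could also arise with little meaningful ordering inside each stage.

We can take the result as support for a reproducible, continuous ordering that tracks expert-assessed histological severity in new individuals from this source, with a single-stain artefact an unlikely explanation. To claim finer resolution than the five stages, we would compare within-stage positions with measurements such as intimal thickness or necrotic core size. We should describe the axis as severity, since it doesn't measure elapsed time.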